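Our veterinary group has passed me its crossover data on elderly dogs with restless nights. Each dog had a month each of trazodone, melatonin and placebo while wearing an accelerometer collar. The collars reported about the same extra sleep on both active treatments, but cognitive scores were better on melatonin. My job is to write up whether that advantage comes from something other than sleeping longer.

Each dog being its own control takes care of stable quirks, such as a habit of lying still. It does nothing for an error that changes with treatment. The collar infers sleep from lack of movement, and trazodone could leave a dog awake but disinclined to move. Equal collar gains therefore do not tell me that sleep gains were equal.

I will ask for surface EEG/EMG in a subset wearing their collars, under all three treatments at the original doses and times, with washouts and balanced order. We should tally wake, NREM and REM by hour and summarize night and day separately. For each condition, collar sleep minus EEG sleep is the bias. Subtracting (drug bias − placebo bias) from the collar gain gives the true gain. I have no trustworthy correction to borrow for these dogs.

I will accept equal duration only if the confidence intervals for the paired drug differences in EEG total and NREM sleep exclude any substantial fraction of the gain. Failing that, doses need adjusting by EEG. Meanwhile, my draft will leave longer sleep, altered architecture and direct drug effects open.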